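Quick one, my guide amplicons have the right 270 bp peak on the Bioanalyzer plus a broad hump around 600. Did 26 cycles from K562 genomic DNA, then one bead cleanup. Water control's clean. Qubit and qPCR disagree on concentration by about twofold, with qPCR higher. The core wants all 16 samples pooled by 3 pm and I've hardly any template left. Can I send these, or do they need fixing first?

You can almost certainly send them. A broad hump at roughly twice the product size after 26 cycles is most likely bubble product. Once primers run low, strands carrying different guides anneal through their shared ends, and the partly single-stranded molecules migrate slowly. Qubit underreads these while qPCR counts them normally, which fits your twofold gap. They separate on denaturation and sequence normally.

Pool by the qPCR values, using 270 bp for the size correction rather than the Bioanalyzer average. Tell the core that you suspect heteroduplexes and ask them to load by qPCR, since using Qubit could overload the flow cell. Don't size-select the hump away, as it contains good library, and keep a little of each sample back.

If you have an hour to confirm it, put about 10 ng of one library into a fresh 50 µl PCR with 0.5 to 1 µM each of the outer P5 and P7 primers, run one or two cycles, clean up and rerun the chip. Bubbles will collapse into the 270 bp peak. The same treatment works on the pool if the core insists on a clean trace, and it uses no genomic DNA. If the hump persists, it may be a real longer product, in which case gel-purify the 270 bp band from the pool and requantify.

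Next time, try two to four fewer cycles with the same genomic input.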